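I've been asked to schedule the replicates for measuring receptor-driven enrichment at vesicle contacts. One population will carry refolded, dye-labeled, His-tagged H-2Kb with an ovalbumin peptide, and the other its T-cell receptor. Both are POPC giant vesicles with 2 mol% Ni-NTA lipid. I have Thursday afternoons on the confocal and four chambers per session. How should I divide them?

Before counting chambers, I notice that I'm crediting the whole signal to one partner, although the ligand also meets copies of itself. Molecules crowded and aligned on facing surfaces can hold on to each other, probably because feeble attractions add up. Here, H-2Kb vesicles will touch each other as well as receptor vesicles. Pooling those contacts could inflate the receptor's contribution, and more replicates would only make the wrong number more precise.

Class I peptide-MHC prepared this way can stick vesicles together and gather at the junction unaided, though many tagged proteins don't. Every preparation therefore needs its own baseline. My four chambers will be H-2Kb alone, receptor alone, the mixture, and CD58 alone as a negative control, all at the working loading. I'll book an additional session for the positive control, CD2 vesicles mixed with CD58 vesicles.

I'll label the populations differently and score each kind of pair separately. After background subtraction, I'll divide contact intensity by the sum of the two free membranes, so mere overlap gives 1. That makes three Thursdays for three independent preparations, plus the control session.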